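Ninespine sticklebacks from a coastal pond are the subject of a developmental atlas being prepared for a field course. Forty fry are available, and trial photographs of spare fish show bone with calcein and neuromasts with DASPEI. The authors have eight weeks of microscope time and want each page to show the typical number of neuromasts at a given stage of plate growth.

A neuromast is counted only if it takes up dye. Thus, expected count = true number × labelling probability. In threespine sticklebacks, repeated DASPEI reportedly makes that probability unreliable. Weekly restaining increases age and exposure together, so their effects cannot be separated. Holding exposure constant means double staining fresh fish once at each stage and ordering them by plate count. Calcein tolerates weekly repetition, so a separate, calcein-only group supplies plate histories. Reports conflict and ninespines may differ, so check restained fish against stage-matched, first-time siblings over the whole schedule.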